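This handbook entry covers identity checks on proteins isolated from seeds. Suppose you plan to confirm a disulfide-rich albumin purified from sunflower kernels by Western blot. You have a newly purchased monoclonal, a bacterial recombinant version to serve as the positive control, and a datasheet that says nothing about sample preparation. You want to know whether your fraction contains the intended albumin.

A recombinant control shows that the reagents work, but it cannot show that the natural protein is detectable under the same conditions. On non-reducing blots, monoclonal 1C4 detects recombinant Ara h 2 yet misses Ara h 2 purified from roasted peanuts, which it detects once reduced. That behavior isn't established for your sunflower protein and antibody, so check them directly.

1. Take two equal portions of the natural albumin, so that loading cannot explain a difference in signal.
2. Heat both in SDS sample buffer, with dithiothreitol (DTT) in only one. Both conditions are needed because reduction destroys some epitopes.
3. Run them in separated lanes of one gel. The gap keeps diffusing DTT away from the untreated portion.
4. Include the recombinant to check the reagents, and transfer and probe everything together so the lanes are comparable.
5. Choose the buffer from the natural lanes, since they represent your real samples. If only the untreated portion appears, leave DTT out. If both appear, either condition serves. If only the treated portion appears, the non-reducing blank is a false negative, so make DTT routine for this pair.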